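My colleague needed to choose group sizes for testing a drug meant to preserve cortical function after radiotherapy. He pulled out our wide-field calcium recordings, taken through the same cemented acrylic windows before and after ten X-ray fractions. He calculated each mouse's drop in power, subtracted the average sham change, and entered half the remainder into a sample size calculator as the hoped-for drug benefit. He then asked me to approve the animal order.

Each recorded drop combines changes in the cortex with changes in the window above it. Radiation can degrade these implants, and subtracting unexposed shams leaves that contribution untouched. A neuroprotective drug cannot be expected to restore clarity, so his target may be inflated and his groups too small.

Hold the order. Estimate the deficit again in mice irradiated first and windowed afterwards, using concurrent, age-matched unirradiated animals in place of baselines. Recalculate with that difference and the between-animal variance. The artifact is poorly characterized, so also examine his original images for blurring.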